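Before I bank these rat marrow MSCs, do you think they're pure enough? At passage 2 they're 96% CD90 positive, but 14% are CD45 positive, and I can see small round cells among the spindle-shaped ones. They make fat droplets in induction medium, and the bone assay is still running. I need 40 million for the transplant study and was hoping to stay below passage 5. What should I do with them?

Not yet, but this is common at passage 2 and usually fixable. The round cells are probably macrophages or other hematopoietic cells, and rat CD90 marks some of those too. Aim for under 2 to 5% CD45.

- Freeze a few backup vials now.
- Rinse well, trypsinize for only two minutes and leave the stubborn cells behind, since macrophages cling. Replate at about 3,000 to 5,000 per cm².
- Retest at passage 3 with CD45, CD11b/c, CD29 and a viability dye. If CD45 exceeds 5%, deplete magnetically.

Bank once they're clean, mycoplasma negative and mineralizing. Three million MSCs expanding fourfold per passage would give 48 million at passage 4, so your target is realistic, but start with more if you can to cover depletion and thawing losses.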